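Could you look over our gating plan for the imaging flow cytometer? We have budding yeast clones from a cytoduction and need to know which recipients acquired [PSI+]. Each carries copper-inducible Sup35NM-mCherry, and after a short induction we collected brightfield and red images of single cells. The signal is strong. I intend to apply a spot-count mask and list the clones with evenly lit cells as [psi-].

List those clones as undetermined. With this fusion, even [PSI+] cells usually light up evenly, probably because cleavage releases fluorescent pieces that cannot enter aggregates. That mechanism is unproven, but the problem lies in the cells, so a cytometer inherits it just as a microscope does.

1. Repeat the run with Sup35NM-GFP, or Sup35NM-TagRFP-T if you need a red channel. This change matters most.
2. Put that same plasmid into known [PSI+] and [psi-][pin-] strains. Induce them beside the clones with 50 µM copper sulfate, for the shortest time that gives clear spots in the positive.
3. Set your mask on those controls, then compare each clone's fraction of spotted cells with both. If the instrument finds no spots in the positive, make no negative calls.
4. Inspect the image gallery and tally rings and rods apart, since they suggest new aggregation in [psi-][PIN+] cells.
5. Confirm your assignments by looking for SDS-resistant Sup35 on a semi-denaturing agarose gel.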